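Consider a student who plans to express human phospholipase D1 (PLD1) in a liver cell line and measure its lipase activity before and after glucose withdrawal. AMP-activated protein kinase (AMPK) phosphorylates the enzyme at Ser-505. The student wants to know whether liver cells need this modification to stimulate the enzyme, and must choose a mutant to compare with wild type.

The appropriate mutant is S505Q, with glutamine replacing serine. On anecdotal evidence, the customary alanine substitution abolishes basal activity at this position, and a dead enzyme fails to respond whether or not phosphorylation matters. In HEK-293 cells, S505Q retains basal activity while losing AMPK phosphorylation and stimulation by glucose withdrawal. Alanine remains the default at other sites, subject to a check of basal activity. Here, assay unstimulated S505Q beside wild type at matched expression, subtracting empty-vector activity. Attribute a lost response to lost phosphorylation only if the basal activities agree.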